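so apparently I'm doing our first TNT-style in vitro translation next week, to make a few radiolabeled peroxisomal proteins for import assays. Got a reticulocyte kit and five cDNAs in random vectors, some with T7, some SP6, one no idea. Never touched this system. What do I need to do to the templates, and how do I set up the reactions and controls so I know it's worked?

Sequence all five plasmids first (whole-plasmid sequencing is easiest). Each needs a T7 or SP6 promoter facing the right way, no intervening ATG, and an intact ORF and stop codon. Avoid tags that block a C-terminal PTS1 or N-terminal PTS2, and check for internal methionines to label.

Match the kit's polymerase to the promoter. Clean circular miniprep DNA works, provided it's RNase-free. For mismatches, PCR the ORF with a forward primer adding a T7 promoter and Kozak sequence, or subclone, whichever suits your kit.

For a Quick-style master mix, combine 40 µl mix, 1 µg plasmid, 2 µl of translation-grade 35S-methionine and water to 50 µl. Incubate at 30 °C for 60 to 90 minutes. Half volumes are fine for testing. Thaw lysate quickly, keep it on ice and refreeze at most twice.

Include these controls:

- The kit's luciferase checks the lysate, giving a 61 kDa band.
- A reaction without DNA shows background.
- For import, firefly luciferase is a handy PTS1 positive, and a signal-deleted protein is your negative.

Run 1 to 2 µl on SDS-PAGE, dry the gel and phosphorimage overnight. You want one dominant band of the expected size. If a PTS2 protein runs as a doublet or won't import, it may be starting at an internal methionine and losing its signal. Compare it with a deliberate truncation starting there, and try the PCR route to remove leftover bases before the ATG. If only luciferase works, repurify your DNA and recheck the promoter. Arrange radiation approval and isotope delivery now.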